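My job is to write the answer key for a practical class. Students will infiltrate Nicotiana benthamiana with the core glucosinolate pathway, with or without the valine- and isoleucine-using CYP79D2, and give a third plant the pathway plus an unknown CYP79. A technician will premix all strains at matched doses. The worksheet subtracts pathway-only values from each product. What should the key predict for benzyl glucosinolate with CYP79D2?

Beginners' dosing errors come to mind first, but the premixed strains take care of those.

I'm tempted to write zero. Yet that presumes that an enzyme which doesn't make a compound also leaves the host's production of it alone. In shared metabolism it needn't, and if host production drops, subtraction overshoots.

Pathway-only leaves make about 1 nmol/g of benzyl glucosinolate, and CYP79D2 can push that below detection, perhaps by competition. So I should expect about −1, which students will blame on themselves. Worse, an unknown that suppresses the background while making 1 nmol/g itself would be marked inactive on phenylalanine.

I'll rewrite the worksheet to show that this blank can move. It will have unsubtracted columns for pathway only, CYP79D2 and the unknown, plus the detection limit. The key will predict little or no benzyl product with CYP79D2. For an unknown that equals the pathway-only value, the correct answer will be "unresolved: anywhere from all host to all enzyme". Every answer must also name the core pathway used, since the other set could give a different profile.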